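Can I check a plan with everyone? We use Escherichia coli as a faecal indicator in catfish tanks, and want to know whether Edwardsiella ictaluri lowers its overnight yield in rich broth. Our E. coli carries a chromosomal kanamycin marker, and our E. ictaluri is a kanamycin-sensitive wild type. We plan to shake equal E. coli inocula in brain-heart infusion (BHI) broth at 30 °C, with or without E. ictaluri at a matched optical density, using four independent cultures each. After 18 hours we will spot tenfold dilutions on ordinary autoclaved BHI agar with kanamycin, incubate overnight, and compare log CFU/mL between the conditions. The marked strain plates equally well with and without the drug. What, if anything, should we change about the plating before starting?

After 18 hours in shaken BHI at 30 °C, E. coli should reach a few billion cells per millilitre. It doubles considerably faster than E. ictaluri, so from matched starting densities it should take most of the nutrients. A 10 µL spot would then be countable at around the millionfold dilution, giving a few tens of colonies.

That dilution settles most of my concerns about the plate. Even if E. ictaluri reached a similar density, only tens of its cells would land in a counted spot, far too few to shelter one another from kanamycin or interfere with their neighbours. Any inhibitor from the broth would also be diluted a millionfold. A hundredfold fall in yield would still be counted at a ten-thousandfold dilution, well away from the crowded spots where killing might continue on the agar.

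Spontaneously resistant E. ictaluri should be no more troublesome. Even at a generous frequency of one in a million, they would appear only in the first spots, which E. coli will cover anyway. The species also generally needs about two days to form good colonies, so overnight incubation works against it as well.

Autoclaved agar can contain some peroxide, and injured cells can be more sensitive to selection. However, these will be fresh stationary-phase, catalase-positive cells from a buffered broth, going onto rich medium, and the strain already plates equally with and without the drug. Nothing here suggests an injury peculiar to co-culture. Appreciable loss of a chromosomal marker over roughly ten generations is also unlikely.

What remains is counting noise. Twenty to thirty colonies carry about 20 percent sampling error, or roughly 0.1 log. With ordinary variation between four independent cultures, a threefold reduction should be clear, although a 20 percent reduction would probably be missed.

I would run the plating as planned, with no change to the agar, selection or incubation. The only precaution is to count the least diluted spot with well-separated colonies, using the same rule for both conditions and one value per culture. I am quite sure this will give a fair comparison of viable E. coli yield.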